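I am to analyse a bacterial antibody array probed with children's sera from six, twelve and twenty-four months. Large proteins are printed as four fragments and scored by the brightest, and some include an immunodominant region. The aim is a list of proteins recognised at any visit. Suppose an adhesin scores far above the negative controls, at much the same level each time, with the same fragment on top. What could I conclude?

A score taken from the strongest component makes me pause. If that component tops out early, weaker ones can change underneath it without registering. In an age comparison, a high, flat fragment could make a developing antibody response look static, and having the same winner throughout would be no reassurance.

That may well happen with this adhesin. But it only misleads someone who is asking about change, and my list needs a yes or no on recognition. One fragment bound well above background supplies the yes. Rising signals on the other three couldn't reverse it, and a saturated spot would still be positive.

I'll keep the maximum, apply our usual threshold against the negative controls, and list the adhesin as recognised.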